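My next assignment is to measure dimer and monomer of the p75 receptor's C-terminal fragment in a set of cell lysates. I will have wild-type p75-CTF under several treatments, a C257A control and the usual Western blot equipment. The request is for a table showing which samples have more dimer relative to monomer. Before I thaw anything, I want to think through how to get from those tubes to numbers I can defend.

The two bands arise because SDS separates most noncovalent partners but leaves disulfides intact. Fragments joined through transmembrane Cys257 run near 50 kDa, and unlinked ones run below. The dimer builds up when γ-secretase is inhibited overnight, and C257A lacks it.

That reasoning points toward using no reductant at all. The trouble is that p75-CTF in lysates can then smear heavily, with hardly any monomer band. Dividing by that band could give me an impressive ratio that says little about the cells. Including 1% β-mercaptoethanol appears to take away the smear while preserving dimer, so that is where I will begin if my lanes smear. Clean lanes can stay reductant-free.

To check it, I need a single wild-type lysate containing dimer. I will draw equal volumes, add sample buffer to reach 0% and 1% final β-mercaptoethanol, and match the heating exactly. They must share a gel, but they cannot be neighbors, since reductant would diffuse across. I will call 1% usable if its lane has less smear and its dimer has not weakened. For a deliberately reduced sample, I will use 5%, also loaded at a distance.

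What if the monomer gets much stronger at 1%? I will be tempted to say that I have recovered it from aggregates. That is possible, but it could also come from splitting real dimers or disulfide links to other proteins. I therefore won't take either lane as the true proportion inside cells.

Once the buffer is chosen, all the treatments and the C257A control will go through the same preparation. I will divide dimer by monomer in each lane, and rerun from lysate any sample that was handled differently. My table will be headed "Relative dimer-to-monomer ratio," with the final β-mercaptoethanol concentration directly beneath it.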